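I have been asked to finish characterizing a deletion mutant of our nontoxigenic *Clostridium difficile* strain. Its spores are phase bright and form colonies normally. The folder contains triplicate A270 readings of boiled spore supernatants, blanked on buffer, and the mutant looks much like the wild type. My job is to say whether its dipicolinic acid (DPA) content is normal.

What would these supernatants have read without boiling? In this species, spores with negligible DPA can already give high A270 from unidentified material. The triplicates would all share that error, and neither brightness nor colony formation rules out missing DPA. I cannot write "normal" yet.

I need three independent preparations per strain, each with its own unboiled control because background varies between them. I will count and split each into 1 ml portions of about 2 × 10^7 spores, keep one boiling and one at 37°C for an hour, and pellet. My table will show both A270 values and the increase.

Then I will confirm with terbium, putting 10 µl of each supernatant into 115 µl of Tris-buffered saline with or without 800 µM terbium chloride. After 15 minutes I will measure fluorescence (excitation 270 nm, emission 545 nm) within the linear range of buffer-matched standards. DPA per spore is the boiled-minus-unboiled concentration times extract volume, divided by spore count. If added DPA is recovered, that is the number I will report.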